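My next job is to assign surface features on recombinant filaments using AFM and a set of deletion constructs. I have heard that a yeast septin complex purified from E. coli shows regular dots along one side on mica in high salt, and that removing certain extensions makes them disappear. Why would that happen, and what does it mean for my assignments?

Those extensions probably hold bacterial lipid through purification, which would explain why the dots sometimes fuse. I can't exclude detergent or the extensions' own coiled coils. Deletion would remove any of these, so my own constructs need a chemical test.

I'll extract equal amounts of decorated and bare protein with chloroform and methanol, then run thin-layer chromatography with a buffer blank and detergent and phospholipid standards. To trust a negative, I must also recover a spike containing no more lipid than the features would. I'll favour protein only once that spike shows and both preparations come up clean.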